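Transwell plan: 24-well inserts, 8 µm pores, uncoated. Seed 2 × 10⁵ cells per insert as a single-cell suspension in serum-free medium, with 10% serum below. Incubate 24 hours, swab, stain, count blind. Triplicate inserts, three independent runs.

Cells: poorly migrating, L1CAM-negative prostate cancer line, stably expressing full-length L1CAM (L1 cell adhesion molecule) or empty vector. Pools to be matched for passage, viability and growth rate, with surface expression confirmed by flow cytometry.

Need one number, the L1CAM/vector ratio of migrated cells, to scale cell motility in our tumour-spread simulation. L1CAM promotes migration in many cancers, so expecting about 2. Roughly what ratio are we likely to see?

Let's see what has to happen for a cell to be counted. It settles, attaches, finds a pore, squeezes through and stays on the underside. Your matching deals with growth and viability, and flow cytometry will show that L1CAM reaches the surface. The serum gradient will fade over 24 hours, but it does so in both arms.

Now, where does the cell land? A 24-well insert has about 0.33 cm² of membrane, so you're seeding 6 × 10⁵ cells per cm². That leaves about 165 µm² each, and a rounded cell 15 µm across covers about 175 µm². They'll be touching from the moment they settle, with no room to spread.

That matters because L1CAM is an adhesion molecule that binds itself on neighbouring cells. It can promote migration through integrins and its shed ectodomain, but your membrane is uncoated and the upper medium is serum-free, so there's little to grip beyond whatever serum protein adsorbs from below. The most plentiful binding partner is L1CAM on the next cell. A single-cell suspension only sets the starting condition, and these cells have all day to stick together. An individual cell can deform through an 8 µm pore, whereas one in a clump must first pull free. The vector cells lack that extra restraint.

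Could increased motility outweigh it? It could, particularly if shedding is brisk, but this line migrates poorly to begin with, and almost every cell will have several neighbours holding it. I'd expect retention on top to win, and you would then swab the evidence away. So look at the upper surface for clumps before swabbing.

My expectation is a ratio below 1, roughly 0.5, with the direction more secure than the size. That number would mix cohesion with movement, so don't use it to scale motility. Take the simulation's parameter from tracking sparsely plated single cells on a relevant matrix.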